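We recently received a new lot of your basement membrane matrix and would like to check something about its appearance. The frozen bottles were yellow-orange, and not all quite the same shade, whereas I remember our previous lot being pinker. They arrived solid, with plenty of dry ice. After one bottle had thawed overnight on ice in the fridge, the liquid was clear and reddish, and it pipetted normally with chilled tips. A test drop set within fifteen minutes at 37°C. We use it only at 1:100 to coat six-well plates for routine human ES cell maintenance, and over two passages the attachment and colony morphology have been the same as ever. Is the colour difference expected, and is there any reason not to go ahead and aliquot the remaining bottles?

Yes, the colour difference is expected, and nothing you describe is a reason to hold off aliquoting. Matrix containing phenol red can range from straw yellow to dark red when frozen, because freezing and carbon dioxide from the dry ice shift the pH of the bicarbonate buffer. The shade can differ between bottles as well as lots, and it evens out as the thawed material equilibrates, just as yours did.

Your own checks are the ones that count. The bottles arrived frozen, the liquid was clear and gelled properly, and your cells have behaved normally for two passages, so no further testing is needed for routine maintenance.

Thaw each bottle overnight, buried in ice at the back of the fridge, and swirl gently to mix. Dispense on ice with chilled tips and tubes, since the matrix starts to gel above about 10°C. Single-use volumes work best. At 1:100 and 1 mL per well, 60 µL coats one six-well plate, so 120 or 240 µL aliquots are convenient. Freeze them promptly at -80°C, or at -20°C in a freezer without automatic defrost, labelled with the lot number. The aliquots may turn yellow again, which is equally harmless.

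You can also leave the unopened bottles frozen and aliquot each as you need it, which saves them an early thaw and keeps the stock together. Protein concentration varies between lots, so it is worth recording the value on the certificate of analysis for comparison with your next order, but as 1:100 is working, I'd keep it.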